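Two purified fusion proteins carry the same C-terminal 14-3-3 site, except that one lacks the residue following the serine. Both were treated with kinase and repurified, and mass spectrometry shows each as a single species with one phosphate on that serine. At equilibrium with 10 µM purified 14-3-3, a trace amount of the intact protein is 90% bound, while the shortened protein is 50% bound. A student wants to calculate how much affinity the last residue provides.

Let P be the concentration of 14-3-3, which is in excess. Mass action gives bound/free = P/Kd for phosphorylated tails, so their bound fraction is P/(Kd + P). If a fraction f of all tails carries the phosphate and the rest bind negligibly, the observed occupancy is θ = f × P/(Kd + P). Rearranging gives Kd = P × (f − θ)/θ.

Trouble arises when f is unknown, as it usually is in cells. Deleting the last residue can reduce phosphorylation, and assuming f = 1 then blames the whole loss of signal on affinity. Here the mass spectra establish that f is essentially one for both proteins, with no second phosphate to interfere. The ordinary formula, Kd = P × (1 − θ)/θ, therefore applies.

For the intact tail, Kd = 10 × 0.1/0.9, or about 1.1 µM. For the shortened tail, Kd = 10 × 0.5/0.5, or 10 µM. The last residue improves affinity about ninefold. A full titration will sharpen that figure, since the intact tail is near saturation.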